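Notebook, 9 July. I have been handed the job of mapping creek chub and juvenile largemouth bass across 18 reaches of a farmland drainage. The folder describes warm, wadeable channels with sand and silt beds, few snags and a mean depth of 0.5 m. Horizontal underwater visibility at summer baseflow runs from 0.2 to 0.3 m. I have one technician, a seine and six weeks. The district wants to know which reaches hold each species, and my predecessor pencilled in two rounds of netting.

My first question is whether the net is the right tool. Chub and bass swim in open water, and a small seine can miss them in many reaches where a snorkeler would spot them. That holds even with visibility around 1 m, because haze also reduces seine detection. If these creeks were only a little cloudy, I would change the plan.

But the folder says 0.2 to 0.3 m. I could not see my own outstretched hand in that, much less identify a moving chub. There is no advantage from seeing fish to be had here, so I will seine as proposed.

I'll lay out reaches of 100 to 200 m, haul through all wadeable habitat with consistent effort, and identify the catch in hand. Each reach gets both rounds, with clarity, depth, velocity and temperature noted every time. An occupancy model will give me per-visit detection p for each species. If (1 − p)² leaves too large a chance of missing an occupied reach, I'll use the last week for a third round. Tomorrow I check the net for holes.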